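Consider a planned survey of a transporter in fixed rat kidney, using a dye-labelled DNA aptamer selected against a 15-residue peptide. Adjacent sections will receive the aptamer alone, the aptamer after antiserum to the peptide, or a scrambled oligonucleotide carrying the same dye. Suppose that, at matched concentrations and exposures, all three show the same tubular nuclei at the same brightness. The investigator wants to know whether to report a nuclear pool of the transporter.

Treat this staining as nonspecific, just as the failed block suggests. The scrambled oligonucleotide settles the matter. It lacks the selected sequence, yet it reproduces both the distribution and the strength of the signal. Recognition of the transporter is therefore not needed to produce the image.

More caution is due when a stain depends on the aptamer's sequence and still survives antiserum. Polyclonal antibodies can occupy a peptide of about 15 residues without covering an aptamer's site, and a genuine PTEN binder can escape blocking in fixed mouse cerebellum. In that circumstance one retains the aptamer and measures its binding to antibody-captured peptide, with pre-immune and peptide-free controls. Competition and pull-down then assess recognition, and knockout tissue gives a firmer test of specificity.

Here, a positive bead result would show only that the aptamer can bind its peptide. It would not rescue a picture that scrambled DNA draws equally well. The investigator should report no nuclear pool from these sections, and should change the staining conditions or the probe before resuming the survey.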